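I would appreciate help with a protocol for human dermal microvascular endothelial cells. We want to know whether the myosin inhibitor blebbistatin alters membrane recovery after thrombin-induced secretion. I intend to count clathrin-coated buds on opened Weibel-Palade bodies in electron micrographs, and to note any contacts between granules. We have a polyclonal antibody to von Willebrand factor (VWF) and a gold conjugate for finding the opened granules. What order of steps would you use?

The usual approach is to let the antibody bind while the cells secrete, but it can then alter the very structures you count. In PMA-stimulated HUVECs, anti-VWF antibody plus the actin inhibitor cytochalasin E makes coated buds much more frequent and raises granule contacts about fivefold. Contacts do not rise with that drug alone, and rise only modestly with antibody alone. This has not been established for your cells, stimulus or inhibitor, but it is worth guarding against.

Pretreat with blebbistatin or vehicle, then add thrombin in pH-matched medium without antibody. Fix, and afterwards label external VWF with antibody and 10 nm gold. Score buds and contacts per labelled granule in coded serial sections from at least three independent experiments. Report bud abundance without converting it to a retrieval rate, since granules that remain recognisable for longer could also yield more buds.

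To check for an interaction in your own cells, add drug and vehicle groups stimulated with antibody, and label those after fixation too. Base your conclusion about blebbistatin on the pair stimulated without antibody.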